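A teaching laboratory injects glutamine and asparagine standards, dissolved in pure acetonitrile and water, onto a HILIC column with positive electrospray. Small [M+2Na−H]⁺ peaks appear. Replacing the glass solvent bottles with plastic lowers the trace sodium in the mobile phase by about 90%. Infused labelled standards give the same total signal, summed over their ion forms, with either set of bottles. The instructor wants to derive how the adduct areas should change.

An adduct's area reflects how much analyte arrives, how efficiently it ionizes and what share carries sodium:

Area ∝ recovery × efficiency × adduct fraction.

Dividing new by old gives a product of three ratios. That product can exceed one when removing a heavy sodium load, as in plasma, relieves suppression. Here the infused total signal is unchanged, so the efficiency ratio is one. The standards undergo no extraction, so the recovery ratio is also one. Only the adduct fraction remains, and it falls with less sodium. Predict smaller adduct peaks for both compounds, and integrate as usual.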